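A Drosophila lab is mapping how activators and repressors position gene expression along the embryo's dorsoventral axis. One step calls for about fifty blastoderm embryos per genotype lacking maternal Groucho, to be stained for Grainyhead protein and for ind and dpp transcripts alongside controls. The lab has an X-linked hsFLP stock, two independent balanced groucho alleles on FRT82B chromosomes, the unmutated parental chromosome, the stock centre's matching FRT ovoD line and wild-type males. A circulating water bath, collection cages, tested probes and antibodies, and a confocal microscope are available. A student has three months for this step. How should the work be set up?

Removing maternal Groucho calls for germline clones, and the dominant female sterile method suits these stocks. The gene lies on 3R, distal to FRT82B, so recombination in a groucho/ovoD larva produces germ cells that are homozygous mutant and free of ovoD. Failure of oogenesis is unlikely, since germlines lacking Groucho can make eggs, and fifty blastoderms is a modest target. The wild-type paternal copy should be expressed too late to restore early patterning. Unrelated mutations made homozygous along the arm are covered by the two independent alleles and the parental chromosome.

The more serious risk lies in the crosses. The hsFLP stock is not described as carrying a third-chromosome balancer. Crossing it directly to the ovoD line gives ovoD/+ sons, and half of their non-balancer daughters in the next cross would be fully fertile groucho/+ females. Their normal embryos could swamp the mutant ones. The eye-colour marker on ovoD might distinguish these mothers, but only if the other stocks' markers allow it. Borrowing a balancer from a groucho stock solves this for two extra generations, which three months can accommodate.

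The student should therefore cross that balancer into hsFLP, backcross to recover homozygous hsFLP females carrying it, and mate these to ovoD males. Candidate hsFLP/Y; ovoD/balancer sons go singly to virgins carrying each allele or the parental chromosome. One brood from each male should stay unshocked, and only families whose unshocked non-balancer daughters lay no eggs should be used. The other broods receive an hour or two at 37 °C on two consecutive days as second to third instar larvae. Their non-balancer daughters are caged with wild-type males, and embryos aged two to four hours at 25 °C are fixed from about week eight, leaving a month to stain and image all genotypes together.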